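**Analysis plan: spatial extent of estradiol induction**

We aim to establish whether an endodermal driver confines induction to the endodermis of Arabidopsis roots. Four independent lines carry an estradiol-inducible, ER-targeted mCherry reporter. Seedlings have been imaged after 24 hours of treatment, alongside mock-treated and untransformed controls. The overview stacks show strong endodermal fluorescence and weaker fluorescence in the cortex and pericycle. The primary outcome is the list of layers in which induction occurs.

**Rationale.** Fluorescence above background will not define induction. This construct may produce some free mCherry that travels through plasmodesmata, and neither replicate lines nor our controls would distinguish that from local expression.

**Acquisition.** We will collect thin confocal sections through nuclei at high magnification, setting exposure for the cortex and pericycle.

**Primary classification.** Each layer will be scored separately.

- Cells with a fluorescent network and a ring around a dark nucleus will count as induced, unless inheritance through division explains the signal.
- Cells with only nuclear and cytoplasmic fluorescence will be reported as probable recipients, with weak expression not excluded.
- Haze disregarding cell boundaries will be recorded as probable optical spillover.

**Supporting analysis.** We will plot intensity against distance from the endodermis. A decline will support movement only where the signal is nuclear and cytoplasmic, since transcription can also be graded. No cutoff or correction factor will be applied because none is established.

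**Confirmation.** The same driver will induce ER-targeted CFP. Loss of the flanking signal at comparable sensitivity will indicate a probable mCherry artifact.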